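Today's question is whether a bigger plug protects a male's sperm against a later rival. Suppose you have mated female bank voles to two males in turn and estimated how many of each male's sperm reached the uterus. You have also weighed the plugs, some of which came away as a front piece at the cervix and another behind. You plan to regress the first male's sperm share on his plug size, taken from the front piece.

A clean break in a plug need not divide one male's material from the other's. That front piece can contain both, so your predictor may include the rival's deposit, and your slope could mislead you about protection. No weighing will untangle them. Mark both individual masses as missing in those cases, and report how many. Then rest each male for at least a week, give him a single mating, and use that plug's mass in your regression. Seminal vesicle mass will also serve, once you have shown that it predicts single-male plug mass in your voles.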